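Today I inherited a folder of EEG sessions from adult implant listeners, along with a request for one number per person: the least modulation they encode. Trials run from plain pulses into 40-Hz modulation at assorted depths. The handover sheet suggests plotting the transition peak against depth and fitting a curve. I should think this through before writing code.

That peak will probably be gone below full depth even where encoding survives, leaving my fitted thresholds inflated or unconstrained. I'll test the steady-state response in the same trials' modulated sections, using Hotelling's T² on the 40-Hz Fourier coefficients.

The implant itself could pass that test, though. After interpolating out its pulses, I need everyone's full-depth phase lags at 34, 37, 40 and 43 Hz, even if that means new recordings. The unwrapped degrees-per-hertz slope over 360 should give 0.030–0.050 seconds, whereas artifact gives about zero. Only then will I report the shallowest significant depth, as an upper bound.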